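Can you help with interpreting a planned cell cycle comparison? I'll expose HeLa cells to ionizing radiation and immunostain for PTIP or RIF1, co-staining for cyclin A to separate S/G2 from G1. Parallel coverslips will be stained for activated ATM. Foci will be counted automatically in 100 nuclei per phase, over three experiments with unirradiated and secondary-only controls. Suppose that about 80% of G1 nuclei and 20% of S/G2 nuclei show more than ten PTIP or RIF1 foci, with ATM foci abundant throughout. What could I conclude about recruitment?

The main question is what differs between your two populations besides their handling of breaks. S/G2 nuclei have up to twice the DNA, so the same dose gives them more breaks and more opportunity to exceed ten foci. That error doesn't cancel, but it works against your result. Their larger size and different diffuse background could make automatic detection miss some foci, although turning 80% into 20% would need a substantial, systematic loss. Both phases share a coverslip, and inspecting the images and full count distributions should expose anything that large.

You might also wonder whether S/G2 cells simply contain less 53BP1, PTIP or RIF1. That would probably require a marked fall in concentration, whereas these proteins are present through interphase, and 53BP1 still forms damage foci in S/G2. Regulation at the break is much likelier: replication dilutes the H4K20me2 mark that 53BP1 reads, and BRCA1 opposes the 53BP1 pathway after replication. Comparing total nuclear intensity by phase in your existing images would give you a useful check on PTIP and RIF1 abundance.

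The ATM staining comes from parallel coverslips, so it cannot show activation at the very breaks that lack PTIP or RIF1. Still, if nearly all nuclei have abundant ATM foci, a general failure of damage signalling cannot account for the loss in most S/G2 cells.

Provided your unirradiated counts are low, you could conclude that radiation-induced accumulation of PTIP and RIF1 in foci is strongly favoured in G1 and reduced in S/G2 at that dose and time, despite ATM activation in both. This points to cell cycle control downstream of, or parallel to, ATM activation. It would not by itself distinguish reduced arrival from shorter retention, or establish that 53BP1 phosphorylation changes; that would need total and phospho-53BP1 staining by phase.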